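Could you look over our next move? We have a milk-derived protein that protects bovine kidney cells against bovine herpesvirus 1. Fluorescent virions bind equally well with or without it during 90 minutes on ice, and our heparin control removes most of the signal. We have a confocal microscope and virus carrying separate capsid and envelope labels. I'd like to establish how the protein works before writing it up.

Your heparin-sensitive signal on ice may represent only tethering, so attachment at 37°C could still be halved. Evidence for such gaps is sparse, so test directly.

Preincubate virus with protein, inactive protein or buffer for two hours at 37°C. Expose warm cells for 20 minutes, substitute medium containing the same treatment, and fix 100 minutes later. Count all particles per cell, and separately score the fraction of capsids lacking envelope. Fewer particles suggest impaired stable attachment, provided early samples argue against degradation. Normal counts with a smaller envelope-free fraction support blocked penetration.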